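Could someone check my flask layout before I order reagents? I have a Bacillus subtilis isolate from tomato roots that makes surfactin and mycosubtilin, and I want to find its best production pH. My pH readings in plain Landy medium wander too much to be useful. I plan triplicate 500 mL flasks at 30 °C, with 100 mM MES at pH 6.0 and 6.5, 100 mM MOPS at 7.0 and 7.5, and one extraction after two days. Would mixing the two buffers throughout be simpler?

Use MOPS by itself throughout. Your choices make sense by pKa, but 100 mM MES can depress lipopeptide production, leaving around sixfold less mycosubtilin and much less surfactin. Switching buffers could make acidic conditions look bad, and mixing them could handicap every flask. MES holds an acidic pH a little better, but that is a small benefit for such a risk.

Dissolve MOPS free acid at 20.9 g/L (100 mM) in the complete medium, set each pH at 30 °C, and sterilize by filtration. Run your four levels beside unbuffered flasks.

Next, work out where buffering is weak. Capacity equals 2.303 × C × f × (1 − f), with C the buffer concentration and f = 1/(1 + 10^(7.2 − pH)). Your levels give about 13, 32, 55 and 51 mM per pH unit, in ascending pH order. Expect the 6.0 flasks to acidify most, and move to a titrated reactor if you must hold that value.

Replace the single extraction with samples roughly every 12 hours through at least 72 hours, and longer if either product is still climbing. Measure pH, biomass and each lipopeptide. Two days can miss most of the surfactin, whereas one late sample can miss the mycosubtilin peak.

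Then pick the best combination of pH and time, weighing titer, product ratio and output per gram of dry cells per hour. Look at the pH each culture actually experienced. If cells grow well but make less than the unbuffered ones, question the buffer.

The evidence on MES covers few conditions, and an impurity could be responsible. To check your isolate, run MES beside MOPS at 6.5. Follow up any difference under pH control, with and without MES, to distinguish inhibition from drift. Treat 6.5 as a promising candidate for mycosubtilin that still needs confirming.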